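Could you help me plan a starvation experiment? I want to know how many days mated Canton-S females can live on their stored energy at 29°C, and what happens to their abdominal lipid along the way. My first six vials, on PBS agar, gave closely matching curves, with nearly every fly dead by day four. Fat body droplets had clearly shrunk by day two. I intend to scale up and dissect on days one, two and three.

Change the medium before scaling up. Flies on PBS agar can die before their reserves require it, so your estimate could be days short. Matching curves and shrinking droplets do not exclude this, because every vial shares the same medium. Use the mineral base of the holidic diet, on which experiments can run for up to about ten days at 29°C. That is an upper range, so expect a shorter median.

These amounts make one litre. They are from memory, so check them against the standard holidic formula.

1. Autoclave 20 g agar in about 850 mL purified water, and cool it to about 60°C.
2. Add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. From separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Make up to volume and pour, adding no other nutrients.
5. House 15 females per vial at 65% humidity. Transfer them every second day and count deaths twice daily.
6. Run PBS agar and water agar alongside. Include mineral medium without acetic acid, ideally at matched pH, since the acid supplies about 10 kcal/L.
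7. Prepare dissection vials through at least day seven, adjusting to a pilot curve. Oenocytes gain lipid for roughly three days and later lose it, while small droplets appear in the adjacent fat body after about day five. Your current schedule would miss that reversal.
8. Measure triglyceride and glycogen near death before claiming exhaustion.

The evidence is limited, and the benefit could come from minerals, pH or lower salt, so your parallel vials matter. If calorie-free media give different survival times, the shorter one does not reflect reserves alone. Report your result with its medium, strain, sex and temperature.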